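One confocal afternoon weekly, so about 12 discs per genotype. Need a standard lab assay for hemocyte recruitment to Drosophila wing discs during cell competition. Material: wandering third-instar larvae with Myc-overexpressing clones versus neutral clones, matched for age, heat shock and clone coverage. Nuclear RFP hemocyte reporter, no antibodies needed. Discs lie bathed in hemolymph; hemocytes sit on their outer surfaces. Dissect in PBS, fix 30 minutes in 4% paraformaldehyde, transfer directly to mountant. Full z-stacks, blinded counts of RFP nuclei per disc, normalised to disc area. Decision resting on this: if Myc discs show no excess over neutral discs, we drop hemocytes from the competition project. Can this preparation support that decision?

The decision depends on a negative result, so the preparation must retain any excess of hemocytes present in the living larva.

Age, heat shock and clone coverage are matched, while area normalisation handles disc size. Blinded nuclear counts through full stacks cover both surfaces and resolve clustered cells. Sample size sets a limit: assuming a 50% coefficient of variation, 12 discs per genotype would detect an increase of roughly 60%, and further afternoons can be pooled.

That estimate depends on the scatter, so it matters what else contributes to the count. Discs sit in a fluid full of hemocytes, and direct mounting keeps many that merely happened to stick. For illustration, ten recruits would be obvious above three bystanders, but hard to detect above anything from five to eighty. The reporter labels both kinds alike.

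Logic alone does not say which kind holds on better. It is an empirical matter that incidental cells usually come away with mild washing, whereas those on competing discs tend to stay until handling becomes rough. Findings differ between groups, and tighter adhesion is only the likely explanation.

A null from unwashed discs therefore cannot justify dropping hemocytes. The standard assay should include three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20 between fixation and mounting. Spend the first confocal afternoons on a short series, from no washes to five, in both genotypes. High, scattered neutral counts indicate too little washing, while nearly empty discs in both groups may indicate too much. Choose the mildest treatment that gives a low, steady neutral baseline, apply it unchanged to independent samples, and let that comparison decide the project.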